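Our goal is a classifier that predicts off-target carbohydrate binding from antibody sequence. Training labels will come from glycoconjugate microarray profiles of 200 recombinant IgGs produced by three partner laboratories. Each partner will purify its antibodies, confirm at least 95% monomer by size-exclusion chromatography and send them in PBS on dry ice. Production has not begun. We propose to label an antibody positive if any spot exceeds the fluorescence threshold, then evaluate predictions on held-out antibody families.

Label quality will be secured before modeling. IgG frozen without a stabilizer can bind a small set of array spots and still pass the monomer criterion. Under the proposed rule, those samples would become positives, and the classifier could learn freezer sensitivity or laboratory of origin. Held-out testing would not expose this, because the test labels would share the error.

**Preparation.** Partners will keep acid elution short, neutralize promptly and perform preparative size exclusion where feasible. They will determine concentration and send a refrigerated, never-frozen reference for early profiling.

**Protection.** Every frozen sample must contain stabilizer before it first touches dry ice. Partners will mix 180 µL of antibody with 20 µL of 10% bovine serum albumin, producing 1% albumin and 90% of the original IgG concentration. This matches the albumin in our binding buffer. Material needed for later absorbance, chromatography or labeling will instead receive 50 µL of 1 M trehalose per 200 µL. Single-use tubes will be frozen rapidly, kept at −80 °C and thawed once in water.

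**Acceptance.** The array will decide whether a shipment is usable. Each partner will process the same protein-targeting control antibody with its samples. We will locate susceptible spots by testing that control fresh and after deliberate freezing and acid stress, paying particular attention to dinitrophenylated albumin, Kdo trisaccharide and highly charged glycosaminoglycans. A shipped control that binds susceptible spots will put its batch on hold.

**Labeling.** A positive label will require binding beyond those spots that is absent from the control and not explained by charge or one linker. Binding to related glycans will increase confidence, and positives will be checked with an independent assay. Antibodies reacting only at susceptible spots will be labeled unresolved and omitted from training, since some could be genuine binders. Important cases will be expressed again.

**Limits.** The protective effect is documented only narrowly, and not for prolonged storage. We will compare frozen and reference profiles for each partner before locking the labels and fitting the model.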